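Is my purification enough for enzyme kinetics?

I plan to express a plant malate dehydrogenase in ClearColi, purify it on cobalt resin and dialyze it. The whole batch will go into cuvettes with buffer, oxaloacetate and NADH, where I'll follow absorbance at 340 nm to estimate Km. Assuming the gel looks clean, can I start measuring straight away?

Rejecting this preparation over immune-active contaminants would be a mistake. They matter when ClearColi protein meets immune cells. It can test TLR4-negative yet strongly activate THP-1 reporters with added TLR4, MD2 and CD14, which calls for polymyxin B resin and a concentration-matched comparison, or for mammalian expression.

Your whole batch goes into cuvettes, where nothing senses bacterial ligands. Skip that cleanup. Measure the enzyme concentration, run a no-enzyme blank, collect initial rates across your substrate range and fit the kinetics as usual.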